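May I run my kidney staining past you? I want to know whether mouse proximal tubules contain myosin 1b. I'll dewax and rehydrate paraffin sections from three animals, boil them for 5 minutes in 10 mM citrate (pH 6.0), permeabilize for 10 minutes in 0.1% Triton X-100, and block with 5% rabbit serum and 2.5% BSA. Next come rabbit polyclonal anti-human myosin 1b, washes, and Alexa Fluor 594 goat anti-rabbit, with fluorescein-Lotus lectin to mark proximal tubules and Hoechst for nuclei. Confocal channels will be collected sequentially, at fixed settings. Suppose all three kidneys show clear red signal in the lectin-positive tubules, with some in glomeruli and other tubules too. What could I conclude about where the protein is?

You couldn't yet say where myosin 1b is. What stops me is the rabbit serum block: at 5%, it supplies roughly 0.5 mg/ml rabbit IgG, far more than a typical primary. Your goat anti-rabbit will detect whatever stays stuck, so it could produce that whole pattern. Proximal tubules also autofluoresce strongly, just where you want to see signal. Three animals would reproduce both artefacts, and sequential imaging only addresses bleed-through.

I'd switch to normal goat serum and image unstained, no-primary and concentration-matched nonimmune rabbit IgG sections at identical settings. Tubular staining clearly above those would support your localization, and its loss in knockout kidney would confirm the antibody's specificity.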